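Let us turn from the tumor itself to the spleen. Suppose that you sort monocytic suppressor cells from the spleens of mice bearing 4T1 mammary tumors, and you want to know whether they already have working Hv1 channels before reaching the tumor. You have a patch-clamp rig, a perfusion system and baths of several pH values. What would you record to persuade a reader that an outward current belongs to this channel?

Be ready to identify it by pH-dependent gating and block, using leak-corrected ramps. The textbook answer is tail reversal, but monocytic suppressor cells from mouse Lewis lung tumors have small currents, often under 100 pA, and their tails appear too weak to trust.

That has not been established for spleen, so check a few cells with short and 500 ms prepulses, with and without ClGBI. If clear, blocker-sensitive tails have a reversal that follows pH, use them.

If not, start here. With sodium- and potassium-free solutions at pH 6.2 inside and 7.4 outside, sweep from −60 to +150 mV in two seconds. From every sweep, subtract its own straight line, fitted between −60 and −30 mV. Average two or three readings near +145 mV.

Now acidify the bath stepwise to pH 5.7 and return. You want reversible shrinkage, along with a rising threshold in step families. Then apply 200 µM ClGBI, which takes away about three quarters in the Lewis lung cells. When both signatures appear, call the current Hv1 and write that you did not measure selectivity.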